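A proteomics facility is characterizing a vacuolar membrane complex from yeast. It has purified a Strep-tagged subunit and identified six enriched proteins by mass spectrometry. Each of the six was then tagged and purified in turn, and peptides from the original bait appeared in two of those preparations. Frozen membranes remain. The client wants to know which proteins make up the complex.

The customary filter keeps only mutual hits, but it mistakes failed capture for absence. Consider how each signal arises.

A reverse hit requires membership, an accessible tag and survival through washing. A blank could reflect any of the three, so it cannot disprove membership.

Native electrophoresis needs no capture, and assembled subunits travel together. It should therefore lead. Separate mildly solubilized membranes, slice the lane and quantify each protein along it by mass spectrometry. Accept candidates that repeatedly peak with the bait and co-purify specifically in either direction. Matching peaks alone are provisional. If you confirm by blotting, include untagged cells, because antibodies such as anti-HA can themselves give a large band.

Co-migration still requires surviving solubilization, and detergent can remove one subunit while the remainder forms a sharp peak. A missing peak therefore calls for a series of lower detergent concentrations before any retagging, exclusion or verdict of mere association.

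The evidence for this scheme is limited and mixed, so verify that an established subunit passes under your conditions.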